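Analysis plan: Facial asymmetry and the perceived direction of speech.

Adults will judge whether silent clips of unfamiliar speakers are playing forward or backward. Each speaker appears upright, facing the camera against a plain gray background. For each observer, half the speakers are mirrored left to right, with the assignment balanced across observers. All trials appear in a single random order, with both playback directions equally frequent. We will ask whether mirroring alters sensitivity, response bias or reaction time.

Mixing conditions can distort bias and speed when a conspicuous change, such as inversion, makes faces look abnormal and so suggests the answer "backward". That calls for separate, counterbalanced blocks. A mirrored stranger looks ordinary and suggests neither answer, so we will retain the single random order.

From each observer's "forward" rates to forward (H) and backward (F) clips, we will calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, using the inverse cumulative normal z. Paired tests will compare these and log reaction times between mirrored and original clips.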